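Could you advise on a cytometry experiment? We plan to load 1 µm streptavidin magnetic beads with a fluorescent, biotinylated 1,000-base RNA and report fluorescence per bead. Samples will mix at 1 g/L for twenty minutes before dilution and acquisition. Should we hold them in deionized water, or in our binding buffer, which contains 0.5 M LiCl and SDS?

Your readout equates one event with one unit. If several arrive together, their signals add while the tally falls. At hyperexcitable fly synapses, supposedly single-vesicle signals are oversized, probably because vesicles discharge together. Attached beads would likewise exaggerate your RNA loading.

I would start with the buffer. RNA-loaded oligo(dT) beads of this size grow into 3–6 µm clumps within minutes in vigorously stirred water, but stay around 1.1 µm in Tris with 0.5 M LiCl and 1% SDS. That reverses the prediction from salt screening. RNA probably does the linking, which makes your beads suspect too, although their different coating leaves the matter open.

To settle it, disperse a pilot sample in each liquid by sonication. Size both immediately and every five minutes for twenty minutes, then inspect them microscopically after dilution for the cytometer. Check that the RNA remains attached. A suitable liquid should leave single beads near 1 µm throughout, so don't treat water as your single-bead control unless it passes.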